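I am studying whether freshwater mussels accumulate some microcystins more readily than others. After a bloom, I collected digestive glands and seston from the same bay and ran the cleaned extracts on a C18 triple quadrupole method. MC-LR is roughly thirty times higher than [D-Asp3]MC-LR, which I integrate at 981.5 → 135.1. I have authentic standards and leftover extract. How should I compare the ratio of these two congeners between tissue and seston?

Remeasure the minor congener before forming any ratios. The 135.1 fragment cannot tell it from isomers demethylated on the Adda backbone, which may accompany MC-LR and elute at nearly the same time. A matching 213.1 ratio would not help, because they make that ion too. At equal response, the relative error is interferent divided by analyte, so isomers at one hundredth of MC-LR would raise your value by about a third. Actual levels in mussels are uncertain, and a difference between matrices could mimic selective accumulation.

Rerun both sample types with calibration on 981.5 → 539.3, requiring 375.2 for identity. This pair places the missing methyl. Lengthen dwell times if these fainter signals fall below your quantitation limit. Check that the peak is resolved from [Dha7]MC-LR, another source of 539.3, expected near MC-LR.

Watch 553.3, 361.2 and 585.3 for overlapping peaks from the Adda isomers. In each matrix, concentrations from 539.3 and 375.2 should agree, while a surplus on 135.1 suggests interference. Build your ratios from the 539.3 values.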